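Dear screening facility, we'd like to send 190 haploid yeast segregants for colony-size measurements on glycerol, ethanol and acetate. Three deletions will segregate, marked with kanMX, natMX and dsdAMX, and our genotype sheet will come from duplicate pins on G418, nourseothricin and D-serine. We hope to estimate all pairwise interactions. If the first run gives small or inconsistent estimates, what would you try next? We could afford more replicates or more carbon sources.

Thank you for the details. Either extension would reuse the same sheet of assignments, each inferred from a single kind of test. An error in something shared by every run never averages out. Random misassignment weakens real contrasts, and misassignment related to the measured trait can produce false ones.

Since you would use growth both to assign genotypes and to measure fitness, either is conceivable. You could abandon a real interaction, or pursue a spurious one across several media. Agreement between duplicate pins wouldn't exclude this, and neither would normal parents or marker ratios.

We would spend the money on the dsdAMX column first. D-serine calls can need correcting much more often than antibiotic calls, although experience is limited and the reason remains unknown. Ask for colony PCR of that locus in all 190 strains, taken from the plates we actually phenotype. The reaction needs a flanking primer and two internal ones, for cassette and native gene, yielding different sizes, with both parents and a no-template control. Add a spot-check of the antibiotic loci in about 30 strains across the classes.

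Retest disagreements from single colonies, and see whether they cluster by plate or background. Then send us plate, PCR and final calls in separate columns, with unresolved ones blank, and we'll reanalyse the existing images.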